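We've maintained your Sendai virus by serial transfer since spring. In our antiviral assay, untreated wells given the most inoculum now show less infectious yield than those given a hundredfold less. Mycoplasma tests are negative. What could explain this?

The likeliest explanation is defective interfering particles, which Sendai readily accumulates during serial transfer. At high inoculum, most cells receive both defective and complete genomes, so the defective ones compete for polymerase and strongly induce interferon. Dilution makes coinfection rarer, and yield recovers.

1. Restart from the earliest frozen aliquot or request fresh seed. Amplify once at low MOI, around 0.001 to 0.01 with trypsin in LLC-MK2 cells, or from highly diluted seed in eggs, and freeze single-use aliquots at -80°C. Without early material, plaque purify first.

2. Compare early and current stocks across the same MOIs. Suppression at high input only with the current stock, plus a lower ratio of infectivity to haemagglutination units, would strongly support interference. RT-PCR for copy-back genomes can confirm their presence.

3. If both stocks behave alike, check the monolayers and harvest at 12, 24 and 48 hours. Heavily infected wells may simply peak and die before your usual harvest, in which case use less virus or collect earlier.

Repeat your key antiviral results with the fresh stock, because the extra interferon may have changed the compounds' apparent potency.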